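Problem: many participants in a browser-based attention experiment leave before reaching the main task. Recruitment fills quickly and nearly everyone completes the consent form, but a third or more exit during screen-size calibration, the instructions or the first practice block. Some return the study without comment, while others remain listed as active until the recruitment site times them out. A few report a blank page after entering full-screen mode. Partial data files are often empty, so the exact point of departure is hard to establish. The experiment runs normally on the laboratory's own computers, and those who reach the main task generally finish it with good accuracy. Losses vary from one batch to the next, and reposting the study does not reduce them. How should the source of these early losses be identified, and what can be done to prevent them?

The likeliest source is a browser-dependent failure around full-screen entry or calibration, given the blank pages. Log each screen, browser, window size and JavaScript error to the server immediately, then run 30 to 40 participants and see where they stop.

- Exits at full-screen entry or calibration suggest a display bug or impassable size check. Test Safari, Firefox and small laptops, calibrate after entering full screen, and add a retry button.
- Stalls before practice suggest failed loading. Shrink and preload stimuli, then test on a throttled connection without caching.
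- Error-free exits during instructions or practice suggest frustration. Shorten the text and cap practice repeats.

Meanwhile, offer leavers a small payment to describe their last screen. If losses persist, admit only desktop browsers that work and use a maximised window.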